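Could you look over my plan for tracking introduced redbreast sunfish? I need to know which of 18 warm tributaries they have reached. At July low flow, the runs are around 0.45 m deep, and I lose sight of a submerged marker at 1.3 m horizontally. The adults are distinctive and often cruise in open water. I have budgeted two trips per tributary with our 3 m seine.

A presence record arises only when a fish is there and your gear reveals it, so weak detection makes an invasion look smaller than it is. I would make snorkeling your provisional main method. For open-water minnows and bass, it often doubles or triples detections relative to a small seine. Your haze does not favor the net, because seining also suffers as clarity falls, and your depth benefits only the swimmer.

Extending this to redbreast sunfish is an extrapolation, particularly when they hold in cover, so build in a check.

1. Confirm on each trip that visibility exceeds 1 m. Otherwise, use capture gear.
2. Snorkel 100 to 200 m upstream in good daylight at about 2 m per minute.
3. At several sites, including some known to be invaded, seine afterward.
4. Keep both trips, logging clarity, depth, velocity and temperature.
5. Estimate each method's detection probability p in an occupancy model with those covariates.

Two independent visits overlook an invaded reach with probability (1 − p)². If that remains large or very uncertain, add visits before drawing the invasion front.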